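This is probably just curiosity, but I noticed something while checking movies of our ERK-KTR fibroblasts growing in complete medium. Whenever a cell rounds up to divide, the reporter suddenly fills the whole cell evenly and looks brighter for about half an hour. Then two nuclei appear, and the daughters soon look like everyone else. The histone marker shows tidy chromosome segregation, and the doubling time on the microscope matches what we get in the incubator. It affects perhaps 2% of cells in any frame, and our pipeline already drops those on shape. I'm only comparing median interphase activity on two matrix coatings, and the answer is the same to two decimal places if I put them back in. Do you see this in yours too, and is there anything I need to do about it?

What you're seeing is normal for translocation reporters, and you don't need to change anything.

The KTR reports ERK activity by shuttling between nucleus and cytoplasm. When the nuclear envelope breaks down in mitosis, the compartments mix and the reporter fills the cell. It looks brighter mainly because rounding packs the same amount of protein into a smaller, thicker footprint. Once the daughters rebuild their envelopes, transport resumes and the usual pattern returns. The ratio during that interval says nothing about ERK activity, so dropping those cells is right.

Your numbers fit, too: half an hour out of a roughly 24-hour cycle is about 2% of cells. Keep the shape filter, and carry on with the coating comparison. For the methods, you could write, "Mitotic cells were excluded by morphology; including them did not change the results."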